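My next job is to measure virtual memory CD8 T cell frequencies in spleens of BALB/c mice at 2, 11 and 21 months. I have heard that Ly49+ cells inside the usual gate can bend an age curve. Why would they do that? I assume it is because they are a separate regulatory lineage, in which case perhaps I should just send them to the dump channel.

My assumption runs ahead of the evidence. They could be a regulatory lineage, but they could also be a self-reactive state of virtual memory cells, so I have no grounds for throwing them away.

The behavior is better known than its cause. In unimmunized C57BL/6 spleens, Ly49− virtual memory cells keep becoming more frequent with age, while Ly49+ CD44hi CD122hi cells crest in midlife and then fall. A combined curve can therefore mask one trend or attribute it to the wrong cells. That is not established for BALB/c, and laboratories differ in what they find, so I need a pilot.

I will give anti-Ly49C/F/I/H its own detector and stain a few spleens per age, with extra animals at 21 months to allow for variation among old mice. For each, I will find the Ly49+ share, f, of the CD44hi CD122hi CD49dlo CD8 gate. Then I will plot gate frequency against age, alongside gate frequency × (1 − f).

If the curves tell the same story, I will keep the ordinary gate. If they diverge materially, I will report Ly49+, Ly49− and total cells at all three ages.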